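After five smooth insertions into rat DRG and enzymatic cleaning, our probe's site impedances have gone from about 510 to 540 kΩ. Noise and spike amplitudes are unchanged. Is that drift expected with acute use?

Yes, that's well within normal for acute use. Going from 510 to 540 kΩ is about 6%, which you can get just from a few degrees' difference in saline temperature, the state of the reference electrode or how long the sites have soaked. A trace of residual protein could also contribute. With noise and spike amplitudes unchanged, I'd keep using the probe and cleaning it exactly as you are, since harsher cleaning to recover the original number risks damaging good sites.

Log the impedances after each cleaning, using the same saline, reference and test frequency, usually 1 kHz. I'd only look closer if they climbed steadily to around one and a half times baseline, individual sites suddenly jumped or dropped severalfold, or the recordings got worse.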